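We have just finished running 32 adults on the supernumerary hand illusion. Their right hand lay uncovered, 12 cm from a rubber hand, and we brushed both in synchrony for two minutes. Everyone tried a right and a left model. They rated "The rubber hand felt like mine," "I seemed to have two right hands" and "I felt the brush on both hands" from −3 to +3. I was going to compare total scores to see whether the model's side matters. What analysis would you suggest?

Leave the brush item out of your main test. With their own hand in sight, people may feel both hands being brushed just as readily with the left model, despite owning it less. Adding that rating contributes noise and little signal, so a total can conceal a real effect.

Make "felt like mine" primary. Compute right minus left for each adult, then calculate t = mean difference/(SD of differences/√32), with 31 degrees of freedom. Report the confidence interval and dz = t/√32. Analyze "two right hands" separately as support, since a left model invites disagreement on wording alone.

Treat the brush rating as secondary. If it stays high with the left model, your control has not failed. To show that side affects ownership more than touch, subtract each person's brush difference from their ownership difference and test the result against zero.

A small effect on touch remains possible, as the evidence is sparse. Describe it as unchanged only if it passes an equivalence test, with bounds set before you look.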